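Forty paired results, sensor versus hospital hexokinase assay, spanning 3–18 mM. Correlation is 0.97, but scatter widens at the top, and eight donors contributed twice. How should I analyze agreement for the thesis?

Use a Bland–Altman analysis of percentage differences, since your scatter grows with concentration. The correlation of 0.97 partly reflects your wide range and does not establish agreement.

1. State the acceptable error first, based on intended use. For context, ISO 15197:2013 requires 95% of meter results within ±0.83 mM below 5.55 mM and ±15% above, although your study is too small to claim compliance.
2. Plot sensor against hexokinase with the identity line, then percentage difference against the pair mean. Report bias and 95% limits of agreement (bias ±1.96 SD). If the differences are skewed, use log ratios and back-transform. If a trend remains, use regression-based limits.
3. Treat the data as 40 pairs from 32 donors. Keep all pairs and obtain 95% confidence intervals by bootstrapping whole donors, say 2,000 times. A mixed model also works, but eight repeats estimate within-donor variance poorly. As a sensitivity check, repeat using first samples only.
4. Fit Passing–Bablok regression to estimate constant and proportional bias, or weighted Deming if you know both methods' precision.
5. Add mean absolute relative difference and, for clinical use, a Parkes error grid.

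Expect each agreement limit to be uncertain by roughly ±0.6 SD. Also check that the specimen types match, because whole blood glucose runs about 11% below plasma and could masquerade as sensor bias.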